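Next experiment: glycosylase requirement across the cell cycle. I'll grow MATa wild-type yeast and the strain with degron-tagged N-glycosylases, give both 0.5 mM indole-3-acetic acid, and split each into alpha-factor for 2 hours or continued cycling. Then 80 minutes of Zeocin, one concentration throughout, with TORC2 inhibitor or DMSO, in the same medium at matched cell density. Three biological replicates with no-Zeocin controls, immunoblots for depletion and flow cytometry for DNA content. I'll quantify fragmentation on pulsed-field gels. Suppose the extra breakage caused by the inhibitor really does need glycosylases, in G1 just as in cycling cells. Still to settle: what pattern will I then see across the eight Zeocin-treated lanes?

Following the damage from the start, Zeocin has to enter the cell and attack DNA, and arrest could change how much gets in. Matching medium and density removes the main external differences. Any remaining effect of arrest is shared by each inhibitor lane and its DMSO partner, so it would have to nearly abolish damage, or saturate fragmentation, to hide your pattern. Neither is likely, although absolute differences between G1 and cycling cells shouldn't be read as differences in repair.

Zeocin then produces direct strand breaks, abasic sites and oxidised bases. Only the damaged bases need glycosylases to enter the route towards breaks, so depletion should leave the direct breakage in place. Residual enzyme could preserve some of the inhibitor's effect, which your immunoblots will help you interpret.

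Finally, the DNA has to leave the plug. Replicating chromosomes tend to stay in the well, so cycling samples lose some DNA from the lane that G1 samples do not, while very small fragments can run off the end. This can change the size of the scores, but is unlikely to erase a substantial paired difference. Your no-Zeocin lanes show baseline retention, and flow cytometry at harvest will confirm that arrest held for the full 200 minutes.

On your supposition, expect two heavily fragmented lanes and six with modest, Zeocin-level damage. The two are wild type with inhibitor, one arrested and one cycling, showing weaker large chromosome bands and a stronger low-molecular-weight smear than their DMSO partners. In the depleted strain, the inhibitor and DMSO lanes should look alike in both G1 and cycling cells, at or somewhat below the corresponding wild-type DMSO level. The six need not be identical: the signature is an inhibitor-dependent increase in both wild-type pairs that largely disappears in both depleted pairs.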